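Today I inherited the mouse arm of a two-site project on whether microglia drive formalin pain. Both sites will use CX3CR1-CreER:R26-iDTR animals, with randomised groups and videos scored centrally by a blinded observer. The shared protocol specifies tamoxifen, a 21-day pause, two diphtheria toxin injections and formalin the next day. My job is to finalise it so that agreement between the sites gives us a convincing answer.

Both sites could agree and still wrongly assign the whole effect to microglia. Despite the pause, the toxin also removes pain-promoting macrophages from dorsal root ganglia. I will specify formalin and scoring on the third day after the final injection, once ganglion counts have rebounded but spinal microglia remain depleted. Since that window is not widely confirmed, each site must stain its tested animals' spinal cord, ganglia and paw skin. Matching reductions confined to phase two would not establish selectivity, because losing macrophages can look the same.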